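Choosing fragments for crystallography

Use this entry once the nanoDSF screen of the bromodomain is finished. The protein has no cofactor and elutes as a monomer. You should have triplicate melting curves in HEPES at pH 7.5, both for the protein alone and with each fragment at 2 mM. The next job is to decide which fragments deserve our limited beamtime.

Check the shifts for stray metal before ranking them. Even a protein with no known metal site can be stabilized by zinc on its surface, and a 0.1 mol% impurity in a 2 mM fragment supplies 2 µM metal. Either side of the subtraction could be inflated.

1. Reserve untreated protein and candidate fragments, since only a comparison reveals the size of any error.
2. Equilibrate washed Chelex in assay buffer until the pH is steady, because fresh resin is alkaline.
3. Mix protein, buffer and each fragment separately with about 50 mg of resin per mL for an hour. An untreated fragment could put metal back.
4. Transfer the liquids to metal-free plastic and recheck pH and protein concentration, which can drift.
5. Melt both sets, with and without fragment, in triplicate under matched conditions.
6. If treatment lowers Tm beyond scatter, confirm that 1 mM EDTA agrees and that one equivalent of the suspected metal raises it again, since damage also lowers Tm.
7. Allocate beamtime using Tm(treated, with fragment) − Tm(treated, alone).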